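The fgf13a reporter is meant to show where pacemaker cells lie in a zebrafish heart. It also lights up cells of the heart's outer covering. In one double mutant these gather at the atrial wall, so that a heart lacking its normal pacemaker seems to have an enlarged one.

Anti-Ly6G antibody has an equally clear job, which is to remove mouse neutrophils. In allergic lungs, many eosinophils display Ly6G as well and can be lost, probably through the same depletion. The supposedly untouched cells have then changed along with the target.

Both tools follow a molecule, and a new setting can reveal other cells that share it. This bears on your fallback plan.

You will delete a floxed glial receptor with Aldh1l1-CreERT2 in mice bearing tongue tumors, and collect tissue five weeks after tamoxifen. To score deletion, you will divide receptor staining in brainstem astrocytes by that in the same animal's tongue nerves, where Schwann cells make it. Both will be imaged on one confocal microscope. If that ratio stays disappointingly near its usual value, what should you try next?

Your score assumes that a marker-driven tool leaves a second population alone. The tongue glia are in the position of the heart's covering cells or the lung's eosinophils, because nothing in the design shows that they are excluded. If both tissues lose receptor, the ratio may hardly move. You could then give more tamoxifen, or abandon the line, after a successful deletion.

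Take the ratio apart first. Schwann cells in tumor-bearing tongue contain Aldh1l1, and this driver can reduce a floxed protein in tongue nerves, so expect your denominator to fall. Compare brainstem and tongue separately with tamoxifen-treated Cre-negative littermates. Use S100 to outline the nerve glia, so that receptor-negative bundles still count, subtract background, and take one mean per mouse. A shared deletion should show as lower staining in both tissues, even if the loss is partial. Use those littermates as your reference from then on.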